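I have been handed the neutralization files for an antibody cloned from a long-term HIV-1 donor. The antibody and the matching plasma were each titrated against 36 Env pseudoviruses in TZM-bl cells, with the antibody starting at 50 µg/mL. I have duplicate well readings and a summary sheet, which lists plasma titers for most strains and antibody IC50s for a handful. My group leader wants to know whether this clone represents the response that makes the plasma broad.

Before counting IC50s, I need to see what lies behind the blanks. A curve that flattens at 40% gets the same blank as an inactive antibody, however high the dose. I could demote the right clone that way.

I'll refit inhibition against concentration c as y = T/[1 + (m/c)^h], with midpoint m, slope h and a free plateau T. If curves approach full inhibition, IC50 stays. If several settle near or below 50%, every virus gets scored at absolute IC20 = m × [20/(T − 20)]^(1/h). Sensitive will mean T above 20, with reproducible, dose-dependent inhibition reaching 20% by 50 µg/mL.

That cutoff has little evidence behind it, so I need controls on identical viruses and doses. An irrelevant antibody must give no IC20s, and weak neutralizers must stay narrow. If noise crosses the line, I'll raise it above their scatter, without consulting the plasma results.

Then I'll check overlap with plasma ID50 above 100 and calculate Spearman's correlation, tying resistant viruses as least potent. Good overlap and a strongly negative correlation would support a match, which existing epitope mutants should confirm by resisting both samples.

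I'll report each maximum and breadth at IC20, IC50 and IC80. A clone stalling below 50% cannot itself supply the plasma ID50, though stronger relatives might.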